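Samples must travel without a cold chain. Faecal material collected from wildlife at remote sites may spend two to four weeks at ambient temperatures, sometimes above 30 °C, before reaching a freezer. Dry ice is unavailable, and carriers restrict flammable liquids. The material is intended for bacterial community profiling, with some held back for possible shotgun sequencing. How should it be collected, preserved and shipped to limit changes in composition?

I would collect into DNA/RNA Shield, which is nonflammable, stops microbial growth and suits both 16S and shotgun sequencing.

1. Sample the interior of fresh droppings with a sterile tool, avoiding soil, and record their estimated age.
2. Add about one part faeces to nine parts preservative in prefilled, gasketed screw-cap tubes. Shake to a slurry, since overloading and intact pellets leave material unpreserved.
3. Fill a second tube for shotgun work, and open a preservative-only blank at each site.
4. Keep tubes shaded and insulated, with a temperature logger.
5. Ship in triple packaging with absorbent, sending duplicates separately. Confirm the shipping classification and import and wildlife permits beforehand.
6. Freeze on arrival, ideally at −80 °C, and extract everything with one bead-beating kit.

OMNIgene GUT is a good alternative for inexperienced collectors, although costly. FTA cards, thoroughly dried and bagged with desiccant, are best if liquids are banned, but yield less DNA. Homemade NAP buffer suits tight budgets, though its salt complicates extraction. Use 95% ethanol only where transport rules allow it.

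Stick to one method, as each has its own bias. Your conditions approach the limits of these products, so if possible, first split a few samples and compare immediate freezing with four weeks in preservative at 37 to 40 °C.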